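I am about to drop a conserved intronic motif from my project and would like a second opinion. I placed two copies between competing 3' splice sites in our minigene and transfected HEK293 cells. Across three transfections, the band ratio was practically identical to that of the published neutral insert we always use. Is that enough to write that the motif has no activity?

Matching ratios arise when both inserts are inert, but also when both suppress the intron-proximal site. A control chosen for lacking exonic enhancers and silencers can still carry an intronic element, so write that your motif is indistinguishable from that insert and its activity is unresolved.

Screen controls and their junctions against complete conserved intronic motif families too. Because screening misses some active sequences, transfect six to nine unrelated, length-matched controls in triplicate. Set aside and report those with both a motif and its predicted shift, then compare your motif's distal / (distal + proximal) with the average of the rest.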